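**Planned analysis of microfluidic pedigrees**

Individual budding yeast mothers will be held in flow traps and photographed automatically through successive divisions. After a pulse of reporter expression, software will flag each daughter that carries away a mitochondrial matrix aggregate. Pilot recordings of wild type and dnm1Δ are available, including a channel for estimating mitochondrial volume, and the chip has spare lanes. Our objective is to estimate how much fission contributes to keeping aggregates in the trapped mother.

The primary contrast will be wild type against dnm1Δ fzo1Δ, constructed by removing DNM1 first and verified as tubular. The single deletion will serve only as a shape reference, because its nets accumulate aggregates and can hide or invert the defect. Neither repeated divisions nor volume adjustment removes that bias. Another lane will hold dnm1Δ mgm1Δ to probe residual clustering through the matrix, with altered cristae as a caveat. At matched starting counts, slower clustering plus more flagged daughters will support a contribution from fission and fusion jointly.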